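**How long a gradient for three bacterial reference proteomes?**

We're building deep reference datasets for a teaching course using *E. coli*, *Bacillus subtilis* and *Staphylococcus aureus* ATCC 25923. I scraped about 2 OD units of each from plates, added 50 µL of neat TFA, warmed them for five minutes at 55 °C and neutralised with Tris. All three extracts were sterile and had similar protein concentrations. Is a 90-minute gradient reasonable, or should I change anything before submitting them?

The detail that stands out is that your *S. aureus* had the same short acid treatment as the other two. That works well for *E. coli* and *Bacillus*, but with *S. aureus* you may see only around one peptide for every three that bead-beating would give you. Sterility and matching concentrations are entirely compatible with that loss. Your gradient is reasonable, so spend the effort on remaking this one sample.

Put a fresh 2 OD units into 500 µL of 2% SDS and give it 10 minutes at 95 °C. Unheated, buffered 8 M urea also works, since the beating is what counts. Add 0.1 mm silica beads and run the homogeniser for 45 seconds at 6.5 m/s, three times, waiting 90 seconds in between. Pellet the debris (10,000 × g, 5 minutes) and take the supernatant. Recheck inactivation, because your earlier plates only apply to the acid.

Next, mix 20 µg of protein with 150 µg of magnetic SP3 beads and bring it to 70% ethanol. Do three 80% ethanol washes and a final acetonitrile wash. After reduction and alkylation, digest at 37 °C overnight with one part trypsin to fifty parts protein.

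The size of the penalty hasn't been established across strains, but you can measure it for yours. Make three acid preps and three beaten preps from the same harvest, inject equal peptide amounts with identical settings, and untick match-between-runs, which could fill in the acid samples' missing identifications. Look at fully cleaved peptides, replicate CVs, and proteins with two or more peptides as a fraction of protein-coding genes. TFA is fine if it comes out about level.

I wouldn't just turn up the heat, as more than 2 minutes at 85 °C in TFA causes considerable hydrolysis. I also can't vouch for combining TFA with beating, which would need its own validation.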